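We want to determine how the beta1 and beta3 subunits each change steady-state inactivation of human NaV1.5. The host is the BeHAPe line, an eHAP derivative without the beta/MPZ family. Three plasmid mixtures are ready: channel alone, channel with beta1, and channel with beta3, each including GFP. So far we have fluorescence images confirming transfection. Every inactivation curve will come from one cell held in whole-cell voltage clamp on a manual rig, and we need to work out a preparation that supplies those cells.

Each curve requires a gigaohm seal on an isolated cell, and BeHAPe membranes form blebs that can prevent sealing when they meet fresh medium or shear. Ordinary resuspension and trituration supply both triggers. Restoring beta subunits does not cure this, so the following reasoning covers all three groups.

1. Since fresh medium promotes blebs, we need a substitute made over a week ahead. Grow the cells to confluence in IMDM with 10% serum, culture another week, filter the medium at 0.22 µm, and store it at 4°C.
2. Since larger cells patch more easily, sort spontaneous diploids by forward and side scatter, avoiding toxic Hoechst stain. Reverse-transfect them, expecting about 30% to fluoresce.
3. Since recordings require single cells, lift them after 24 hours with Versene, then wash and resuspend in the conditioned medium.
4. Since shear does harm, something must replace most trituration. Pores about one cell wide will do this, so immediately use 10 µm nylon mesh, then pipette gently and sparingly. A 35–40 µm strainer passes clusters.
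5. Since cells must remain isolated overnight, plate several sparse dilutions in conditioned medium on separate 35 mm tissue-culture plastic dishes. Record 12–16 hours later, or up to 24, within 36–48 hours of transfection.
6. Since good morphology lasts about 30 minutes in bath solution, transfer dishes singly and fit sealing, stabilization and recording into that interval.
7. Since curves must be comparable, choose smooth cells of similar brightness. Use 1.5–2 MΩ pipettes, accepting 5–10 pF, 1–12 nA, access resistance below 6 MΩ and compensation above 90%. This selection rules out reading current density as trafficking.

The premises are one laboratory's qualitative observations, firmest for conditioned medium and low shear. Versene and overnight recovery are simply working practice. Some blebbing will remain, so estimate yield in a pilot session and recheck medium, pipetting and bath time if blebs are widespread.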